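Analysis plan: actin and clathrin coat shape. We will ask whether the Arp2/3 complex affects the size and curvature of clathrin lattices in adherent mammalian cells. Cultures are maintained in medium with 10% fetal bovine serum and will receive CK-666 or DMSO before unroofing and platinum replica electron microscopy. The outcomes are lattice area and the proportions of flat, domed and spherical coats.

Abundant branched actin survives CK-666 in 2–10% serum, so dosing in growth medium would understate the role of Arp2/3. We will therefore hold cells in 0.1% serum for about 18 hours, then apply 200 µM drug for 4 hours, still in 0.1%. Because starvation itself enlarges flat lattices, the primary comparison will be against identically starved DMSO controls.

Before analyzing shape, we will score the fraction of lattices touching branched actin in each group's micrographs. Controls should retain networks, and most treated lattices should lack them. If networks remain common after treatment, we will report a null result as inconclusive.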